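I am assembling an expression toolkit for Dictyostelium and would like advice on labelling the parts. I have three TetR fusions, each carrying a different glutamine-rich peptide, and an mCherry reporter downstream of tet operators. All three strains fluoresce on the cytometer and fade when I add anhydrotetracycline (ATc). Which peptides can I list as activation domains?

The customary score is untreated minus treated fluorescence, but that also counts anything TetR drives unaided, because ATc dislodges the whole protein. Such a baseline occurs in Plasmodium berghei. It may be negligible in your amoebae, so measure it.

Compare each fusion with a TetR-only strain, using single copies with the same locus, promoters and reporter, and similar protein levels. Without ATc, calculate (fusion − wild type) / (TetR-only − wild type), or use fusion minus TetR-only if the denominator is nearly zero. List only peptides that significantly exceed TetR-only across independent experiments.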